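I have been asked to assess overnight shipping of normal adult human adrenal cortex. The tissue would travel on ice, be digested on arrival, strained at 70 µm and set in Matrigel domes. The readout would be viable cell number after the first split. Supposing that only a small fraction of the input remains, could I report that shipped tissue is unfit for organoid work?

This is a test of sample quality that assumes a good sample would thrive in the chosen format. Would it? Setting cells in gel works when individual stem cells can each multiply into an organoid. When the structure must come from existing cells clustering together, the gel is probably a hindrance, and healthy material can look damaged.

My cells have little capacity to divide, and they make their organoids by clustering. In Matrigel, adult adrenocortical cells grow adherently and most disappear at passaging, with no courier involved. My readout comes just after that loss. It would overstate the harm from shipping, and we might turn away every distant hospital for nothing. I couldn't write that report.

I need the cells to self-assemble in matrix-free suspension, which on the modest evidence available is how they expand. I will coat 24-well plates with 1.6% Pluronic F-127 for two hours at room temperature, give two PBS washes, and seed about 30,000 cells per well. Medium changes will be every three days, sparing the aggregates. I will ask for a local specimen so that I can culture half at once and half after a night on ice. Then I will compare expansion through passage three, stopping before the usual decline.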